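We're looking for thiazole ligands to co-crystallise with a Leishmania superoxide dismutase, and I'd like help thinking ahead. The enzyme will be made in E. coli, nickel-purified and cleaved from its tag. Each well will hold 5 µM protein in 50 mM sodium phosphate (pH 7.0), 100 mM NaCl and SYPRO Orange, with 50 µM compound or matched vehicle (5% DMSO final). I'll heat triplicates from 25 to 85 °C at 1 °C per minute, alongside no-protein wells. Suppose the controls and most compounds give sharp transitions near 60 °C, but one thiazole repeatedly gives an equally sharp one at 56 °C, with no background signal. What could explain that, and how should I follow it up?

A repeatable 4 °C drop is well beyond the usual scatter of a few tenths of a degree, and the sharp curve and clean blanks argue against optical interference. Could 5% DMSO be loosening the fold? It may shift the baseline slightly, but every well contains the same amount and the controls melt sharply at 60 °C, so it cannot account for one compound's shift.

A ligand raises the melting temperature when it favours the native state, and lowers it when it favours a partly or fully unfolded one. This thiazole might bind such a state, weaken the subunit interface or modify the protein covalently. Since Leishmania superoxide dismutases are iron enzymes, it could also be removing the stabilising metal, especially if it has a donor group positioned to chelate alongside the ring nitrogen.

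Confirm the shift with fresh, pure compound over roughly 5–200 µM, as solubility allows, keeping DMSO constant. Measure activity and iron content after incubation and desalting, check for adducts by intact mass, and assess the oligomer by size exclusion. Then test binding to the folded enzyme at room temperature by calorimetry or ligand-observed NMR.

Treat this as real, compound-dependent destabilisation. Give any stabilisers priority, and take this thiazole into co-crystallisation if it binds while leaving the enzyme folded and metal-loaded.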